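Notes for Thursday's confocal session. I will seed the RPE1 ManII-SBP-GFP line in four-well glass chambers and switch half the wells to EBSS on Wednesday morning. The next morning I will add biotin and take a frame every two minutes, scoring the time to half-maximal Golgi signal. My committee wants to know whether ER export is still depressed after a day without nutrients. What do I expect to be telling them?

I expect late ManII in the starved wells, but that won't answer their question. After a day in EBSS, RPE1 cells deliver SLF-released ss-DsRed to the Golgi at about the fed rate, and endogenous ERGIC-53 accumulates at new peripheral sites at about the fed rate too. My movies alone would hide that recovery.

What am I actually timing? Biotin has to get in, the reporter has to come off its hook, and only then does it travel. Starvation could be slowing the release, or ManII could have a real export problem of its own. Borrowing a second RUSH construct wouldn't rule out the first possibility, since it uses the same trigger.

So I need FKBP-aggregated ss-DsRed, released with 50 µM SLF, and cells with SNAP-tagged endogenous ERGIC-53, both fed and starved alongside my line. If ManII lags alone, I'll try much more biotin in both conditions, and then ManII in the SLF system if the gap survives.

Unless all three assays slow, I'll tell the committee that the delay is specific to this cargo or assay.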